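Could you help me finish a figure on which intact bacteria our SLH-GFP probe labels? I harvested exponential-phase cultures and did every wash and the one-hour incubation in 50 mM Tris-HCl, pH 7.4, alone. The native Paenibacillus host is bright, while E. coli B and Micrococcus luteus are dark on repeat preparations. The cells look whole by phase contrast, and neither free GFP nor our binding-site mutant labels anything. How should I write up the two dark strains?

Go ahead and report them as negatives. Dark cells can mislead when they have been exposed to EDTA, which may remove ligands along with lipopolysaccharide or S-layer material. Yours saw only Tris, so you have already tested the native surfaces you are asking about.

Show the fluorescence images at matched exposures beside phase contrast, with the host and both controls. Give the buffer and strain names in the legend, and state that the probe labeled the host and showed no detectable binding to intact cells of the other two strains under these conditions.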